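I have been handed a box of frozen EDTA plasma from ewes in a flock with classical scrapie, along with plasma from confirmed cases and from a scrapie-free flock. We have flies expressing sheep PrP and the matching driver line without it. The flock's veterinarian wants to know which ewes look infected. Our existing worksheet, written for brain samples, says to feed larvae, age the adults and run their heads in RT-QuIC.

I should call these ewes by how fast the flies lose climbing ability, with survival as support. The worksheet works because brain produces seeding. Infected blood can damage PrP flies without any detectable seeding, so a flat trace must never overrule poor climbing.

Both lines will get each test plasma, both reference plasmas and buffer, with anticoagulant and storage matched. Plasma spiked with brain would only show that I can detect brain. I will put 250 microlitres of a 1:100 dilution in buffered saline onto food with third-instar larvae, then move adults to clean food at 25 °C.

For each condition, I need three vials of 15 age-matched, mated females. At successive ages I will tap them down, wait a fixed time and score (N + top − bottom)/(2N), using total and zone counts. Deaths get logged three times weekly for a log-rank test.

A ewe is presumptively positive if per-vial slopes fall significantly faster than with scrapie-free plasma, in PrP flies alone. The evidence is thin, so I will fix a cutoff using known donors, check it on separate blinded samples and confirm positives in the ewes themselves.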